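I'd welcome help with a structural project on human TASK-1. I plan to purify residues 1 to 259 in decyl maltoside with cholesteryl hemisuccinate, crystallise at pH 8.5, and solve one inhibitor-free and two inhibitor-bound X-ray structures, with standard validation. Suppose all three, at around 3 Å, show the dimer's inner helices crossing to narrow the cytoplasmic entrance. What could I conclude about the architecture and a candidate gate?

Let's draw the crossing helices and ask what separates our sample from a channel in a membrane. First, we have a lattice. If all three crystals share a form, packing effects repeat, so their agreement doesn't cancel that concern. But to invent this feature, contacts would have to bend both inner helices and hold them together across the pore. Crystal contacts commonly shift loops and termini or select an existing state, and much less often create a well-packed internal interface. We can inspect the symmetry neighbours and compare any independent dimers, but a wholly artificial crossing is unlikely.

Second, we have removed the tail and replaced the bilayer with detergent. Ending at 259 retains the inner helix and the known regulatory segment around 243 to 248, so we would expect mainly a change in how often a state is occupied, perhaps with frayed ends. Likewise, pH 8.5 favours activity at the extracellular sensor without requiring every gate to be open. These differences limit claims about the resting state much more than claims about architecture.

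So we can conclude that this TASK-1 construct forms a dimer whose inner helices cross to constrict the cytoplasmic entrance, making a well-supported candidate lower gate. Around 3 Å is sufficient for the helix paths and most bulky side chains, and the inhibitor-free structure shows that the crossing doesn't require drug. If the opening is too narrow for hydrated potassium, we can describe it as apparently closed. Showing that it opens and closes physiologically would then take recordings from full-length channels mutated at the crossing, where we would predict that loosening it increases activity.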